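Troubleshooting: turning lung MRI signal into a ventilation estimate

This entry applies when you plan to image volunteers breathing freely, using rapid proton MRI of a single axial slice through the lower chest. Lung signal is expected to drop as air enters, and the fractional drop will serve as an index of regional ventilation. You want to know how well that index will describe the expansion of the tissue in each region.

Likely difficulty: Breathing carries lung through an axial plane, so the two phases can contain different tissue. Registration within the image cannot recover tissue that has left it.

In ventilated pigs on contrast-enhanced dynamic CT, lung midway between carina and diaphragm is denser cranially, and motion probably hides some of the inspiratory density fall. Even there, results vary by laboratory, and the gradient is reportedly missing in patients with ARDS. For human MRI, this is a reason to measure your own profile.

What to do:

1. In a few volunteers, image three adjacent slices centred on yours during free breathing. Acquire them simultaneously if possible, or match them by respiratory phase. The CT version uses 5 mm slices, so stay as close to that as your signal allows.
2. Retain your usual sequence settings and segmentation. Account for coil shading and interference between slices, since either can mimic a tissue gradient.
3. Compare mean signal across the slices in each region of interest. Treat inspiration and expiration separately, and do not pool healthy volunteers with patients.
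4. Follow a vessel branch to establish whether tissue travels towards the feet during inspiration.
5. Calculate the index as usual: (expiratory signal − inspiratory signal)/expiratory signal. Do not adjust it by gradient times displacement, which is an unvalidated correction.

How to interpret it: If signal rises towards the head and tissue moves towards the feet, brighter tissue enters as the lung inflates, and the drop probably understates the tissue's own change. If signal decreases towards the head, the same movement may overstate it. An even profile implies little bias from this source. None of these outcomes shows that the slice represents the whole lung.

Report the index as an uncorrected measurement in a fixed plane, and mark it probably conservative only in regions that show both the headward rise and the footward movement.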